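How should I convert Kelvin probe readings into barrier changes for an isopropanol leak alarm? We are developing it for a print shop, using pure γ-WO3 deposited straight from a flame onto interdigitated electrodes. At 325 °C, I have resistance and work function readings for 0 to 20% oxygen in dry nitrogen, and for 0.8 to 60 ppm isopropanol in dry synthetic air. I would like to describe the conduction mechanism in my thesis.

Most people would begin by fitting the oxygen data and treating the result as pure band bending. That works for classical SnO2, but undoped, flame-made γ-WO3 can yield a non-monotonic curve with no meaningful single slope. One tentative explanation is that intact oxygen molecules shift the surface dipole while doing little to the resistance.

This has not been widely established, so inspect your sample. Do resistance R and work function φ each go up with oxygen and recover afterward? Is ln R linear in φ? If either answer is no, and an SnO2 control behaves properly, present those measurements without a calibration line.

Then give isopropanol its own regression, ln(R/R_air) = Δφ/(mkT), with kT = 51.5 meV. With the oxygen background steady, this series may well be linear, in which case it tells you more about transduction. You can describe m close to one as consistent with depletion-controlled conduction.

Avoid equating the whole work function shift with the barrier change, though. Dipoles that grow in proportion to band bending also leave a straight line.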